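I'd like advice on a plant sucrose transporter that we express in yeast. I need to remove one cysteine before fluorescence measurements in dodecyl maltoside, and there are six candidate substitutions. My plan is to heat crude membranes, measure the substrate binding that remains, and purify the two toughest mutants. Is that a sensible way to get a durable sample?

I would purify all six. In human CB2, serine at the palmitoylated cysteine seems harmless in membranes yet badly destabilizes receptor in Façade-TEG with cholesteryl hemisuccinate, whereas a nearby mutant that looks worse in membranes holds up well. That reversal is known for one pair in that system, so check your transporter directly.

Test each mutant beside wild type in both formats, with matching cell batch, ligand, heating and assay. Calculate the fraction of binding retained, and look for changes in standing beyond replicate scatter. Take forward whichever two last best in dodecyl maltoside.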